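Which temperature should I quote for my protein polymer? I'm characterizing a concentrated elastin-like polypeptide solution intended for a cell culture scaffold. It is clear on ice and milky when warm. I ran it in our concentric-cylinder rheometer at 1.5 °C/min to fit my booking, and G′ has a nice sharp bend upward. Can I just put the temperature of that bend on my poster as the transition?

Book another session first. At that speed, a cup and bob can report the bend too cold, possibly because the liquid heats ahead of the probe. Not every lab sees this, and your protein may differ, so test the direction yourself. Repeat with unheated aliquots at 0.2, 0.5, 1 and 2 °C/min, ideally with a thermocouple dipped in. Quote the value where the slow runs level off, going slower if they don't. Label it "G′ onset," since it could be a pre-gel stage preceding any gel or milkiness.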